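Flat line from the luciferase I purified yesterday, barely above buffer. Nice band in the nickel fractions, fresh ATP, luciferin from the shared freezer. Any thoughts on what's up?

My first suspect is the shared luciferin, which deteriorates with light and repeated thawing. Check that the tube is D-luciferin and your enzyme is firefly, since Renilla and NanoLuc need different substrates. You also didn't mention magnesium, and leaving that out would explain everything.

The quickest test is to run your prep and a known active luciferase (commercial, or lysate from expressing cells) against both old and fresh luciferin. Use 25 mM Tricine or Tris pH 7.8, 5 mM MgSO4, 1 mM ATP, 1 mM DTT, 0.1 mg/mL BSA and 200 µM luciferin. Read immediately at room temperature in a white plate.

- If only fresh luciferin works, replace the stock and keep single-use aliquots in the dark at -80°C.
- If everything works, your original buffer or timing was wrong. Concentrated enzyme gives a flash that fades within seconds, so try a dilution series and add about 250 µM coenzyme A to sustain the glow.
- If only the control enzyme works, yours is inhibited or dead. Salt and imidazole carried over from elution can inhibit it, so desalt or dilute 100-fold into assay buffer. Spiking your eluate into the control will reveal an inhibitor.
- If nothing works, check that the reader is in luminescence mode, with no emission filter, high gain and about one second of integration.

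Assay any saved crude lysate too. Active lysate with dead fractions means the enzyme died during purification or overnight, or never bound. In that case, check the flow-through, then repeat the prep cold and desalt straight away into buffer with 10% glycerol and 1 mM DTT. If fresh lysate is also dead, sequence the plasmid and express at 18°C. Confirm your band by anti-His blot as well, because firefly luciferase is about 61 kDa and common E. coli contaminants run nearby.

For a check without the reader, a few micrograms of healthy enzyme glows visibly in a darkroom once your eyes adjust.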